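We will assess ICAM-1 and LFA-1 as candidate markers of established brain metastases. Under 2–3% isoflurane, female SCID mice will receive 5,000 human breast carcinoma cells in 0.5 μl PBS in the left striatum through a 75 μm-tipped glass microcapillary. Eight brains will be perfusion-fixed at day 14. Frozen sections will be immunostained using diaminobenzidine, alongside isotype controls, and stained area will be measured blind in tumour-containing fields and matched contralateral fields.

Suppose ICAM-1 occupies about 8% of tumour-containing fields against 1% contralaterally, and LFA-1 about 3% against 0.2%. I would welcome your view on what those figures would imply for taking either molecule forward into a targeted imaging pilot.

The figures represent about eightfold enrichment for ICAM-1 and fifteenfold for LFA-1. Because the contralateral side receives neither tumour nor puncture, injection injury could contribute to both. However, a 75 μm tip delivering 0.5 μl makes a very small lesion, and the acute response should largely have subsided by day 14, leaving a narrow glial track. To explain the result, that remnant would have to supply most of an extra seven percentage points of ICAM-1 across the tumour fields, including those away from the track. That is unlikely. PBS-injected animals would quantify the contribution, but their absence does not overturn the reading.

A more relevant limit for imaging is that stained area does not identify which cells carry the target. ICAM-1 can occur on activated endothelium, glia and tumour cells. LFA-1 is mainly expected on microglia and recruited leukocytes, with a possible tumour contribution depending on the antibody's species reactivity. SCID mice retain myeloid and natural killer cells, so such staining is entirely plausible. Sectioning exposes all these compartments, whereas a circulating antibody or particle mainly reaches the vessel lumen unless the barrier is leaky. This affects probe choice without undermining the association with tumour. LFA-1's higher ratio also gives it little advantage, since it rests on a very small denominator.

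The results would support both molecules as tumour-associated candidates in this model and justify a pilot. ICAM-1 is the stronger first choice for an intravenous agent, given its greater stained area and likely luminal component, which can be checked by co-staining existing tissue for CD31. LFA-1 remains a reasonable second candidate, probably reporting the associated inflammatory cells and requiring a probe that enters tissue. A matched non-binding probe in the pilot would distinguish targeting from passive leakage.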